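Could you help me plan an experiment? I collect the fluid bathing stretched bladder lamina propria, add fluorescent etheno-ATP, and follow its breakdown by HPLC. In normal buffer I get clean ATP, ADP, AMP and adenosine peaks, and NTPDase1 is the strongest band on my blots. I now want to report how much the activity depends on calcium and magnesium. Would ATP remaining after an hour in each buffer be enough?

Your peaks come from several released enzymes working at once, so each intermediate reflects a balance between formation and removal. NTPDase1 accepts either cation, which suggests that calcium removal should slow everything slightly. In this mixture, however, EGTA with magnesium can accelerate ATP hydrolysis while blocking ADP hydrolysis, so ADP accumulates. An ATP endpoint would miss the block. The most important change is to give ADP its own reaction.

1. Collect in normal buffer and remove the tissue before changing ions, so that release is unaffected.
2. Concentrate about 3 ml to 80 µl on a 10 kDa filter, wash twice with test buffer, and make up to 200 µl. Wash controls equally, since spins can cost activity.
3. Compare 1.8 mM Ca²⁺ plus 1.2 mM Mg²⁺, calcium alone, magnesium with 5 mM EGTA, and EGTA with neither ion. Use EGTA plus 5 mM EDTA as the negative control.
4. In each buffer, run 2 µM etheno-ATP and 2 µM etheno-ADP separately at 37°C. Sample every two minutes for ten minutes, then less often up to an hour, quenching in cold pH 4 buffer.
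5. Express each species as 100 × its amount / total etheno-purines. Compare whole curves with matched controls and enzyme-free substrate.

Read any ADP buildup against both reactions. Faster ATP loss points to greater production, while slower loss of supplied ADP shows reduced removal. If AMP forms from ATP but not from ADP, use an ENPP inhibitor to test for direct ATP-to-AMP cleavage.

The evidence for this pattern is limited and results differ between laboratories, so confirm it in your own independent preparations. Because EGTA also binds trace metals, try calcium add-back and calcium omission without EGTA. Then report the ion requirements of each step individually.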